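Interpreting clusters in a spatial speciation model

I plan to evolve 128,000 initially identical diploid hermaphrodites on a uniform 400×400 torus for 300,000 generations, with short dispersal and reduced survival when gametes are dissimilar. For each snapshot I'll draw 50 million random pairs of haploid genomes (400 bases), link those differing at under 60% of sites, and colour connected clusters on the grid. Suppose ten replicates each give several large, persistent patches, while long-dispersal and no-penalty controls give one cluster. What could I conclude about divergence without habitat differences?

Sampling pairs could split a real group if it left too few links to hold the group together. Here, 50 million pairs among 256,000 haploid genomes give each genome about 390 comparisons. In a patch holding a tenth of the population, roughly 39 of those are with fellow members, ample to connect it if most pass the threshold. Missed links would matter for groups of a few thousand genomes or fewer, or for very rare intermediates, but would not carve a well-connected population into large, persistent spatial patches. The controls also stay whole under the same sampling.

Unrelated sequences differ at about 75% of sites, so separation at 60% represents deep divergence. The controls show that neither short dispersal nor the survival penalty produces these clusters alone.

You could conclude that, in this model and at these settings, local dispersal combined with reduced survival of dissimilar unions reproducibly splits an initially identical population into persistent, genetically distinct groups, with the penalty acting as a reproductive barrier. No habitat differences are needed.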